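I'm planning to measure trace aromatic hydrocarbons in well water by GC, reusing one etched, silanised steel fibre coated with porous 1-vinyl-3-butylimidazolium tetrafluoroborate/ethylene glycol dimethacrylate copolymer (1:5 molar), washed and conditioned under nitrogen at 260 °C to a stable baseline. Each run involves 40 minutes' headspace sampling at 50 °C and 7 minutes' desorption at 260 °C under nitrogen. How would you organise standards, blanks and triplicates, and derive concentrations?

Let's first add up the heat exposure. Fifty runs at seven minutes give us about six hours at 260 °C. Could that strip the coating? We have a heavily cross-linked network that cannot evaporate, with the imidazolium groups covalently attached. Methacrylate networks can decompose slowly around this temperature, but we exclude oxygen and have already conditioned to a stable baseline there. Losing 10% of the response would take about 0.2% per run, so gradual drift is conceivable and easily tracked, while rapid failure is unlikely.

Next we compare loading with capacity. Assuming 10 mL at 1 µg/L, we have 10 ng of each compound against very roughly 100 µg of coating, so trace samples should not saturate it. Heavier compounds may not equilibrate in 40 minutes, but identical timing makes that part of the calibration.

We can therefore reuse the fibre as planned. We run a fibre blank, a water blank, five or six aqueous standards in ascending order spanning the expected range, and another blank to check carryover. Samples follow in mixed order, with three separate vials per well, because each extraction depletes its vial. Volume, salt, stirring and timing stay constant. At roughly an hour per run, we include a blank and a mid-range standard daily and every eight to ten runs, recalibrating if response shifts beyond about 15%. We fit each compound's peak area against concentration, weighting the low end, check recovery in spiked well water, and report each triplicate's mean and standard deviation, flagging values below the quantification limit.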